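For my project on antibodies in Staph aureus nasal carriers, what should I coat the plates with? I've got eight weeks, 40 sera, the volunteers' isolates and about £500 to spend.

Coat with a strain lacking protein A and Sbi (a spa sbi double mutant), which a staphylococcal lab may give you. Your volunteers' isolates make both proteins, which bind IgG regardless of specificity and can make everyone look positive. Ask this week, as transfer paperwork can be slow.

Grow it overnight in RPMI, whose low iron induces proteins expressed in the nose, such as IsdA. Include some log-phase cells for ClfB. Wash and kill the cells, then coat overnight at 4°C at an OD600 of about 0.1 in PBS. Block with 1% BSA, titrate a few sera from 1:200, then run all 40 at two or three dilutions in duplicate, with a pooled serum standard on each plate. Plates, anti-human IgG HRP and TMB should cost roughly £300.

If you can't get the mutant by week two, buy one or two recombinant proteins instead, ideally IsdA or ClfB, and coat at 1 µg/mL. At 50 µL per well, 50 µg covers about ten plates. Keep the isolates for typing or toxin gene PCR.

Nearly all adults have antibodies to S. aureus, so include non-carriers if you can and expect the groups to overlap.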